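When an assay runs short of a supporting nutrient, its silence is easily blamed on the cells. Consider identifying the replicating bacteria in mouse feces by tagging their new DNA. Diluted fecal liquid gives essentially no tagged cells, probably because it feeds them too poorly. Half-and-half with rich broth, it works. The blank result reflected the incubation conditions.

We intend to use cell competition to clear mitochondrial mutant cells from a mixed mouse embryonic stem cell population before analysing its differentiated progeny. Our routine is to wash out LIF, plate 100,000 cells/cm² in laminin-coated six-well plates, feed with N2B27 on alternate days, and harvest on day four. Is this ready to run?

The routine asks infrequent feeds to support a large population, so an ingredient could fail unnoticed and take a dependent process with it.

- **Limited supply:** the fecal liquid matches two-day-old N2B27.
- **Process lost:** DNA copying matches removal of mutants.
- **False conclusion:** "these bacteria are inactive" matches "these mutants cannot be cleared".

The comparison does not predict that deprivation saves cells. That is particular to this system, where mutants survive through the stress factor ATF4 and die when proline represses it. Dense cultures probably consume the proline, leaving mutants in the harvest. Generous supplementation, which helps the bacteria, is risky here because an extra 0.5 mM proline also kills wild-type cells.

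The plan needs a pilot, especially as evidence on density conflicts between laboratories. Compare the routine with 10,000, 20,000 and 40,000 cells/cm², fed daily with about 0.2 mM proline. Count mutants on days three and four against density-matched monocultures. Adopt the best-clearing density at which monocultures stay healthy, and use more wells to make up the yield.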